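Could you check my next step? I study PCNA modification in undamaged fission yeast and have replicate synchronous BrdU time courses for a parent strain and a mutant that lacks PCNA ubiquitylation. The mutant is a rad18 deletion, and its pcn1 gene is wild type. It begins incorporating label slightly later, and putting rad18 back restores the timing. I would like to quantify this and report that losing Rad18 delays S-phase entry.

Go ahead. Misattribution arises with pcn1-K164R, which seems to weaken PCNA itself: rad18Δ does not reproduce its slow bulk replication, and neither rad18Δ nor pli1Δ reproduces its low bound Polε. Your PCNA sequence is unaltered, so the ordinary comparison holds.

Estimate onset in each replicate, then report the mutant's delay with a confidence interval, alongside the rescue. Near-normal progression afterwards would be unsurprising, since bulk curves can miss this mutant's lagging late regions, reduced loaded PCNA and extra gaps. Findings differ among labs, so check that your delay holds across replicates.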